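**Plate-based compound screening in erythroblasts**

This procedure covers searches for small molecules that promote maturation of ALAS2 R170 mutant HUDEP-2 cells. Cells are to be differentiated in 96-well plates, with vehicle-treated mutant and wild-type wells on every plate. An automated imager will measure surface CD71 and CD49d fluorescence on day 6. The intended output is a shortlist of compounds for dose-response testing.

Screens like this usually reward the greatest loss of marker signal, but that rule would score untreated mutants above healthy cells. The heme-deficient line starts out with weaker day-6 CD71 and CD49d than wild type, even though mature erythroblasts form less of its population on stained slides.

1. Seed sister plates, so that controls and candidates can be examined morphologically on the day they are imaged.
2. Log fluorescence changes simply as marker changes. A compound could influence both antigens at once, so their moving together adds no independent confirmation.
3. Prepare May-Grünwald-Giemsa slides and count stages before calling any hit. This step matters most, because it supplies a measure that does not use either antigen.
4. As a precaution, judge chiefly by nuclear condensation. A compound that raises hemoglobin will also change the color of the cytoplasm.
5. Keep the two scores in separate columns, since it remains open which readout is biased in these mutants.
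6. Forward each shortlisted compound with both scores and a statement of which one earned it a place.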